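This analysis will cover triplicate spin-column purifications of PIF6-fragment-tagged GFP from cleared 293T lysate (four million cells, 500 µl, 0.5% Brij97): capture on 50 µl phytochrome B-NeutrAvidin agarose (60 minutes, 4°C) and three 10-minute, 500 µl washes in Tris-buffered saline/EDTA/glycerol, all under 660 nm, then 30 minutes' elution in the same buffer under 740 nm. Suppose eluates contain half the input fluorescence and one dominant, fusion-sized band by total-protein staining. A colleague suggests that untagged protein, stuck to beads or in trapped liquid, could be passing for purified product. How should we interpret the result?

The two readouts answer different questions. Fluorescence tracks the GFP fusion and gives its recovery, while the total-protein stain shows whatever else is present in quantity. For untagged protein to pass as product, it would have to survive three washes, come off during elution and run mainly at the size of the fusion.

Trapped liquid cannot supply enough. Even if the bed retained a generous 50 µl after each spin, it would hold only a tenth of the lysate, and each 500 µl wash would dilute that about tenfold. Roughly 0.01% of the soluble input would remain. Four million cells give roughly 0.5 to 1 mg of protein, so carryover would be about 0.1 µg or less, spread across thousands of species. Recovery of half the fluorescence is thousands of times what this route would deliver.

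Protein adsorbed to the beads is not diluted away so predictably, but it has little reason to leave during elution. The buffer is unchanged, and the beads have already spent 30 minutes washing in it. Switching from 660 to 740 nm releases PIF from phytochrome B, while material stuck to agarose or NeutrAvidin should largely stay there. Any slow leakage would give a faint assortment of bands, and would not explain one dominant band of the predicted size accompanied by half the input fluorescence. The colleague's suggestion therefore does not change the interpretation.

We will report recovery as the mean and spread of the three purifications, and estimate purity from the fusion band's share of the stained lane. The result will be read as specific, light-controlled purification of PIF6-tagged GFP, with about 50% yield and high purity in a single step.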